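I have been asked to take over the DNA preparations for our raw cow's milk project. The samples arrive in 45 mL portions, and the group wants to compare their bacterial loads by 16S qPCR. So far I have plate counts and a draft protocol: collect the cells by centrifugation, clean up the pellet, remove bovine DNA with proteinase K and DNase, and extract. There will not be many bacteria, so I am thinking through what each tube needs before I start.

These Ct values will come from whatever I pellet, and untreated milk throws down clotted casein along with its cells. I will therefore mix each portion with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE before any spin. Briefly treating the pellet with EDTA looks equivalent on paper, but with our host depletion I should expect Ct values up to about two cycles later, or three- to fourfold less signal. The evidence is thin, so I will check both orders on replicate aliquots of one milk, then keep one order throughout.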